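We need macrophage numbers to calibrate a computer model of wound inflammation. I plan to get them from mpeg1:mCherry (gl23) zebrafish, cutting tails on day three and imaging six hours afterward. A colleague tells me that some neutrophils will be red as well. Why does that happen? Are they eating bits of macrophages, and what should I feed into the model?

The reason they are red is unknown, but it is not from eating other cells, and the color fills their cytoplasm evenly. You can correct the count without knowing the cause. Cross in mpx:GFP (i114), image both channels, and inspect individual slices, calling any cell uniformly red and green a neutrophil. Expect these to be about one labeled cell in seven, so using all red cells would build too many macrophages into your model. Calibrate macrophages on the red-only count, and neutrophils on the green-only and double-positive counts combined.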